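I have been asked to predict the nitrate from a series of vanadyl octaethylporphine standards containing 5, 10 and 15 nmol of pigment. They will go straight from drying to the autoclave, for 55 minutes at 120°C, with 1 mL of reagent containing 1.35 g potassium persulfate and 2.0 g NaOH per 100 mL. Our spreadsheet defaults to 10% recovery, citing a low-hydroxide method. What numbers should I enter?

The default feels plausible, because I can picture a greasy film sitting untouched under water. But the number was obtained with one mixture and I am about to apply it to another. An incomplete reaction doesn't reveal what stopped it. If the reagent was the limit, a convincing story about the substrate will keep the old yield in use long after the limit has gone.

So how does my mixture compare? Those weights make 0.05 M persulfate and 0.5 M hydroxide. Decomposition of the persulfate uses about 0.1 M hydroxide, which leaves me plenty and would leave a weak recipe little or none. The spreadsheet's 2, 4 and 6 nmol could be far too low, and I might then reject good digests as contaminated.

The arithmetic alone can't give me a yield, but the behaviour of this standard is known. The strongly alkaline reagent converts nearly all its nitrogen, from a dry film, with no ultraviolet pretreatment. Insolubility is evidently no barrier, and lack of base is the likely, though unconfirmed, reason for the older figure.

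At four nitrogens per molecule, I will enter 20, 40 and 60 nmol above the blank, and record the hydroxide concentration beside the new default. Since the evidence is limited to pure standards in one laboratory, I will verify by chemiluminescence, calculating yield as nitrate minus blank, divided by four times the pigment. Should it fall short, the first thing I test will be the alkalinity of the reagent.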